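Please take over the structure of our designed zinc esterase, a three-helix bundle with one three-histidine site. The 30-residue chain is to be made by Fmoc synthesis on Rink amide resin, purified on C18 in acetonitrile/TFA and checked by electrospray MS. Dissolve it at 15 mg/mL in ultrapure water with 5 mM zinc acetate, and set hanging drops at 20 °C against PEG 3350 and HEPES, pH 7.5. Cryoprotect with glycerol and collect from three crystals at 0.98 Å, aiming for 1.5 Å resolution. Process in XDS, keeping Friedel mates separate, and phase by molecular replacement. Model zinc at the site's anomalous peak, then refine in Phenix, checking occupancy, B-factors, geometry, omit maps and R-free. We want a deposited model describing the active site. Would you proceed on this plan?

The claim that matters most is that the atom between the three histidines is zinc, so I first consider what an anomalous peak establishes. At 0.98 Å, the beam is on the high-energy side of the zinc edge near 1.28 Å, giving roughly 2.5 anomalous electrons. That should be easily visible with good 1.5 Å data. An empty or water-filled site would give essentially no peak, and sulfur or chloride would give a much weaker one.

Nickel or copper could give a similar signal, so I look for a source. The chain is synthetic, never meets a metal-affinity column, and is purified in acid, which strips metals from histidine. It then goes into ultrapure water with 5 mM zinc. Trace contaminants could hardly fill a millimolar concentration of sites, so collecting on both sides of the edge would add little.

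Is there enough zinc? At roughly 3.4 kDa per chain, I estimate 4.4 mM peptide, or 1.5 mM bundle, giving about three zinc ions per site. The excess might occupy crystal contacts, but those ions would show their own peaks and ligands. Residual TFA will acidify the stock and could protonate the histidines, yet acetate and ordinary HEPES concentrations should restore binding conditions in the drop. Poor loading would show in the peak height and refined occupancy.

Acetate or glycerol might take the position expected for catalytic water, but at this resolution omit maps should distinguish a well-ordered ligand from water. Zinc is not reduced by the beam as copper is, and three crystals allow a check on general damage. Molecular replacement can misplace the register of helical bundles, but side-chain density, R-free and the anomalous peak's position would expose that.

I would go ahead as planned. Crystallisation and resolution are never guaranteed, but I am confident that the risk of misidentifying the metal is low and that the stated checks are adequate for a deposited description of the active site.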